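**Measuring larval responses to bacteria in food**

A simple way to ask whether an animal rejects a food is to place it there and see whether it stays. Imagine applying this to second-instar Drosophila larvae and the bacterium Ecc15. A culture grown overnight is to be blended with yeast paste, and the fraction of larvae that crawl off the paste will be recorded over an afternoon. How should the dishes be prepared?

The most consequential choice is the agar. Plain agar or agarose looks like a neutral floor, but larvae remain on Ecc15-laden yeast there, whereas they soon leave identical food on LB or apple agar. The favored explanation is that stationary-phase cells must restart their metabolism to make aversive cues, and yeast alone feeds them too poorly. It is also possible that the plate makes the larvae readier to move.

1. Prepare LB or apple agar plates. For the first run, include both LB and your plain arena.
2. Pellet the overnight culture and resuspend it in PBS at OD600 200. Keep the cells alive, because heat-killed ones provoke no response.
3. Mix 100 µL into 0.5 g of yeast, giving a nominal OD600 of 40. Prepare clean yeast with PBS alone.
4. Place 100 µL patches of each food on each type of plate.
5. Leave them for 30 minutes at room temperature. This pause works, though it may not be essential.
6. Put larvae on the patches and count departures for 2.5 hours.

On LB, larvae should start leaving contaminated yeast within minutes, and more than 80% should be gone by the end, while those on clean yeast stay. At OD600 5–10 the start is weaker, although nearly all leave by 24 hours.

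Is a nutrient plate certain to reveal escape? No. It works for second-instar w1118 larvae with stationary-phase Ecc15, but whether the same plate dependence applies to other stages, log-phase cultures or other Erwinia species is unknown. Some bacteria, including E. coli, cause no rapid escape even on LB.

Let the paired plates decide. If larvae stay on both, check the dose and run an Ecc15 positive control on LB before accepting a negative. If they stay on clean yeast and leave contaminated yeast equally on both, the plain arena will serve. If they leave contaminated yeast only on LB, use nutrient plates from then on.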